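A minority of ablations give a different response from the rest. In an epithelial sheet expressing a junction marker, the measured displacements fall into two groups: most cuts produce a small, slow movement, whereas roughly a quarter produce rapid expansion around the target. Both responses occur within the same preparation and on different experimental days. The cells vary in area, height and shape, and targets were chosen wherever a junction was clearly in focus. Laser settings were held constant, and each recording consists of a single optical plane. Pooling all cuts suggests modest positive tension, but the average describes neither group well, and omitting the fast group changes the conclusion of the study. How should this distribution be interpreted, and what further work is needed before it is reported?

Treat these as two kinds of event and don't report the pooled mean. My leading suspicion is that the fast group reflects cavitation or cell rupture, because fixed laser settings deliver different effective doses as junction depth varies. However, the slow group also needs validating.

- Damage typically gives roughly radial expansion, sometimes with a bubble, blebbing or later extrusion. Test with propidium iodide and simultaneous transmitted light, and lower the energy if confirmed.
- Where cells are flat and overlapping, nuclei can lie just beneath junctions, unseen in your single plane, and hitting one may cause expansion that mimics tension. This link is uncertain outside the fly amnioserosa, so add a nuclear marker, cut over and away from nuclei, and score hits blind to the response. Expansion only after hits suggests an artefact.
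- The slow group could be incomplete cuts, making the fast group the true recoil. Look for fluorescence recovering along an unbroken junction, and take a z-stack afterwards.
- Two real tension classes, such as cables and ordinary junctions, would both recoil along the junction axis, with speed following myosin level or orientation.

First, score the existing movies for direction of movement and compare the groups by cell geometry. Then run a power series at a fixed depth below the apical surface, with stacks through the nuclei before and after. A fast fraction that keeps rising with power, alongside dye entry, indicates damage. Tension-driven recoil should fall with myosin inhibition, although wounds also open under tension, so that test alone is insufficient.

Set exclusion criteria independent of speed, apply them blind, and report every cut by preparation, with results both including and excluding the fast group. Until then, the conclusion is unresolved.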